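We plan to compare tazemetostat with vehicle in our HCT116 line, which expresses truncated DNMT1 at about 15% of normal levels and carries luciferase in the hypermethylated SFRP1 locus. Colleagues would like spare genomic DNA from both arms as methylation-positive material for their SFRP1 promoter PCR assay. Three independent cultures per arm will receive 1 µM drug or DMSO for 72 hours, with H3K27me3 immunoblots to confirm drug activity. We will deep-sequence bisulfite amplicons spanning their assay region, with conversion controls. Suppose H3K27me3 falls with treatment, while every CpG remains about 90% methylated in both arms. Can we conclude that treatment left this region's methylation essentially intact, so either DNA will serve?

Your conclusion concerns one region in the DNA you harvest, so what matters is whether the sequencing could report 90% methylation when much of it had been lost. Incomplete bisulfite conversion would do that, but your conversion controls test for it. Preferential amplification of methylated molecules could shift the absolute figure, although it would have to be severe to hide a substantial loss, and bisulfite PCR more often favours unmethylated templates. Bisulfite also reads hydroxymethylcytosine as methylated, but that base is scarce in cultured cancer cells and is an implausible source of so large a signal.

The reduced DNMT1 might make methylation in this line more fragile than in parental HCT116. That would matter if you were assuming the region's status, but you will have measured it in both arms. Likewise, the luciferase insertion could make the alleles behave differently, yet an unmethylated allele contributing its share of reads would pull the average far below 90%. Your amplicons span your colleagues' assay region, so they also establish that the target sequence is present.

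That leaves the treatment itself. The fall in H3K27me3 shows that tazemetostat inhibited EZH2, and retained DNA methylation is unsurprising because the drug does not directly inhibit DNA methyltransferases. Seventy-two hours allows a few divisions, enough for a major failure of maintenance to show. Slower erosion during longer exposure remains possible, as do changes in expression or at other loci, but none of these alters this region in the DNA being handed over. With every CpG near 90%, fully methylated primer sites will be plentiful.

Given that result across three independent cultures per arm, there is little risk that you have missed a meaningful loss. You can conclude that this treatment left the region's methylation essentially intact, and give your colleagues DNA from either arm as methylation-positive material.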